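Two-choice learning tasks aim to measure exploration by counting how often people pick the less valuable option. After the rewards are swapped, however, that option is usually their former favourite. Someone who is merely slow to drop a habit earns a high exploration score.

A fluorescence assay measures protein by how slowly a labelled probe tumbles once bound. In cell extracts, dissolved DNA and RNA raise the reading even without the target, probably by increasing viscosity. An extract rich in them seems rich in protein.

In each case, a trait that nobody meant to measure is credited to the property under study.

**Exercise**

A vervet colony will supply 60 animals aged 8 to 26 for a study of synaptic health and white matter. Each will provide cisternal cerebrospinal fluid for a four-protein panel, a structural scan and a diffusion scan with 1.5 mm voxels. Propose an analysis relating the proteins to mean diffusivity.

**Solution**

Begin by asking what else varies among the subjects and enters the readings, since anything entering both can make them correlate. Here the candidate corresponding to habit or nucleic acid is ventricle size. Human evidence suggests that large ventricles may dilute proteins and inflate diffusivity, because fluid diffuses about four times faster than water in white matter. In vervets this is a suspicion, but it would yield a negative slope easily misread as shared degeneration.

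Nucleic acids can be digested away, whereas ventricles must be handled in the analysis. An anisotropy threshold or a white matter volume covariate is insufficient. Regress ventricular volume on intracranial volume and save the standardised residual. For every protein and region, model diffusivity from protein, age and sex, with and without that residual. Report both coefficients, their confidence intervals and the fractional shrinkage. Since enlargement also accompanies real tissue loss, describe a strongly reduced association as inseparable from it.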